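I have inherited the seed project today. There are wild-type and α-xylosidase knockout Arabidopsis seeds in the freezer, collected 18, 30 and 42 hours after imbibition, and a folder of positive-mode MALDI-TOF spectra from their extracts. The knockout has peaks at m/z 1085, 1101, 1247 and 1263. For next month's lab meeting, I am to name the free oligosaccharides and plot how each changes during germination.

I can provisionally call 1085 and 1247 sodiated Hex₄Pent₃ and Hex₅Pent₃. My instinct is to call the others potassium adducts and sum each pair, but that decision could distort the whole plot. Potassium in place of sodium adds 15.974 Da, and an oxygen adds 15.995 Da. Our TOF lacks the resolving power of over 50,000 needed to separate them. Germinating seeds without this enzyme can hold plenty of oxidized sugar, so summing might erase a major product.

I will therefore go back to the frozen seeds. I will extract without glycanase, adjust to 70% ethanol, centrifuge, dry the supernatant and take it up in water. An unmodified standard will go through the same handling to show whether I cause oxidation myself.

Next I need size-exclusion LC in 50 mM ammonium formate with 0.1% formic acid, coupled to high-resolution negative electrospray. Deprotonated ions remove the question of which metal is attached. My search list must include 1061.341 and 1223.394, their oxidized partners at 1077.336 and 1239.389, and equivalent pairs for any other expected sugar.

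Then I will fragment the heavier ions. An ordinary 4-substituted reducing hexose loses 120 Da, so a 136 Da loss, as in 1077 to 941, would put the oxygen there. I will also look for 131, 149 and 293 as support for xylosyl branches, and 647 and 353 for the backbone. Anything without usable fragments stays tentative.

Each form gets its own curve, normalized to sucrose only if sucrose holds steady across times and genotypes. I cannot give molar proportions without standards, since oxidized sugars may ionize better.

Finally, I will respot with excess sodium. A potassium peak should fall relative to 1085, although a partial fall leaves a mixture possible. Until then, my slide will label 1101 as oxidized, potassium-adducted or both. Even confirmed oxidation will not tell me its cause or role.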